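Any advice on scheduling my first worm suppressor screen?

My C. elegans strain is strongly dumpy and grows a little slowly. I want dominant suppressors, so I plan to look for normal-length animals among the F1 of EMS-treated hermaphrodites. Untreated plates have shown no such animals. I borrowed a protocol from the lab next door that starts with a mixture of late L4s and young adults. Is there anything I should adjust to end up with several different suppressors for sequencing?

Your mutants will begin as ethylated guanines, which become permanent mutations only after mispairing during replication. That can take several divisions. With older parents, it may happen inside the F1 embryo, giving a long worm whose germline lacks the suppressor. With young larvae, it can happen while the parent's germline is still multiplying. The adjustment that matters most is therefore to treat at about L2.

1. Bleach gravid adults, let the eggs hatch overnight without food, and then feed them. This keeps older worms out.
2. Run a timing plate. Wild type is L2 roughly 16–24 hours after feeding at 20°C, but your strain may lag. Watch for the pause in pumping and movement that marks the first molt.
3. Apply EMS after that molt. Anything from L1 to L3 is acceptable. A pale vulval crescent indicates L4, which is later than ideal. Avoid even eggless adults, since most of their candidates may fail to transmit.
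4. Split the parents among many plates and search repeatedly as the brood develops. Single several long worms from each positive plate, because some will be sterile, but regard only one line per plate as independent.
5. Score each candidate's offspring. About three-quarters will be long if it was heterozygous. All long can mean a homozygote and need not be contamination. None long suggests a mosaic.
6. Divide the candidates with long offspring by all fertile candidates. If that fraction is low, treat earlier. Judge stages by independent heritable lines per treated parent, since raw hits include dead ends.

Your neighbors may warn about jackpots, but delayed fixation usually limits these to a few siblings. Their L4 timing remains fine for recessive F2 screens.

The evidence is limited. The disadvantage of adults is clear, that of L4s is less certain, and L2's edge over adjacent stages is tentative. Step 6 lets you check in your strain.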